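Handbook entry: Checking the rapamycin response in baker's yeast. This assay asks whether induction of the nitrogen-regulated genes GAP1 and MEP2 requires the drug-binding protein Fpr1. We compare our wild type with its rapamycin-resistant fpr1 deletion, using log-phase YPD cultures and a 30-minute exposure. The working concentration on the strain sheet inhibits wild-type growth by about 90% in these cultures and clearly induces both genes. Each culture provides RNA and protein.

Run this as a standard comparison at the working concentration. Extra doses become necessary when a drug is applied far above its growth-inhibiting level, where it may reach a pathway even in a resistant mutant lacking its usual binding partner. Here the dose is about one times the wild-type IC90 under the assay conditions, so that concern does not apply.

1. Grow at least three independent cultures of each strain to the same density. These genes respond to nutrient supply, so an overgrown culture can appear induced.
2. Split each culture between rapamycin and an equal volume of vehicle. Pairing the samples separates the drug's effect from solvent and handling effects.
3. Shift another portion into nitrogen-free medium. Starvation activates these genes without Fpr1, which checks that the mutant's pathway works.
4. Harvest at 30 minutes, quenching all samples quickly and identically. Slow handling can itself alter nutrient signaling.
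5. Measure both transcripts against stable reference genes, and follow dephosphorylation of the regulator Gln3 by its gel mobility. Together these report on the signal and its output.
6. Compare each strain with its own vehicle sample and with untreated wild type. Fold changes alone can hide an altered resting level.
7. Record growth in a separate assay, since a short signaling response does not establish sensitivity or resistance.
8. Read the result directly. If wild type responds to rapamycin and the mutant responds only to starvation, conclude that the drug response requires Fpr1. If the mutant responds to neither, check the strain and samples before drawing a conclusion.

State the concentration, medium and exposure time with the result, because the conclusion applies to those conditions. The working concentration needs reassessing if the strain background, culture age, medium or timing changes.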